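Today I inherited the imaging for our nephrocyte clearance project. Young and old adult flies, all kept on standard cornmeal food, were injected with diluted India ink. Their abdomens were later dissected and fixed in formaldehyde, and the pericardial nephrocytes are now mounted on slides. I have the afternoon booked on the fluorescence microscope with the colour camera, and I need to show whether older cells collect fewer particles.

Do these cells need any treatment before I photograph them? If the flies had eaten silver nitrate, I would consider a timed UV exposure for every sample, because silver inclusions in larval garland cells can be yellowish until light browns them. But this tracer is India ink. Its carbon particles are black from the start and have nothing to develop. I will leave the mercury lamp off and use ordinary brightfield, holding the illumination and camera settings constant across both ages and stacking several focal planes to catch particles at different depths.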